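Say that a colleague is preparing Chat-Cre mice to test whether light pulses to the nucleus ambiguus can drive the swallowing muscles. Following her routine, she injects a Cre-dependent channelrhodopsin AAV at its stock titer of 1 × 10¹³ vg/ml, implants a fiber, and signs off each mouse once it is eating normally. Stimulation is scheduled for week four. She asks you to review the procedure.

Signing mice off after surgical recovery is customary, but here it ends observation too soon. Bench experience shows that AAV in the ventrolateral medulla can cause abrupt, unexplained toxicity at two to three weeks, before her stimulation begins. She should first inject a few mice with a tenfold dilution, a precaution whose safety benefit is unproven. She should track weight, breathing and activity daily through week four, with humane endpoints, then check light responses and neuron survival. If all are satisfactory, she can prepare the cohort with that dose and the same monitoring.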